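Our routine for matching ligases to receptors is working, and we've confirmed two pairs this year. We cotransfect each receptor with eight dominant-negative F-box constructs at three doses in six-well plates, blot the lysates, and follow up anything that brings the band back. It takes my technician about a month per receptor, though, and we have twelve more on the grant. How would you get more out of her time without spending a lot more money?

I'd move the primary screen to 96-well flow cytometry and keep blots for confirming hits. Eight constructs at three doses in triplicate take 72 wells, so each receptor fits on one plate with controls. Once it is running, she could reasonably screen two or three receptors a week.

Start with about 20,000 293T cells per well and 100 ng total DNA, including 10 ng GFP plasmid and 20 ng receptor, with the balance made up of dominant negative and empty vector. Read median staining in live, GFP-positive cells at 40 to 48 hours. A common extracellular HA or FLAG tag, placed after any signal peptide, lets one conjugated antibody serve all twelve receptors. Detach with EDTA to spare the epitopes. Preparing the F-box dilutions once as frozen master plates will save her much of the pipetting.

Run your two confirmed pairs first. They will show whether flow catches what the blots did, and whether the top dose alone is enough. If so, three receptors fit on a plate. Keep one pair on every plate as a positive control.

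Before screening, treat all twelve receptors with 1 µM MLN4924 for 6 to 16 hours, and separately with dominant-negative Cullin1. Those responding to neither are poor prospects for an F-box panel. Those rescued by both but by none of your eight deserve siRNA or CRISPR, then a wider panel. Include the original eight and remove paralogues together, because dominant-negative βTrCP can miss a real target even while rescuing a control. Whether other F-box constructs do this is uncertain, so record negatives as inconclusive.

The main catch with flow is that a rescued receptor may stay inside the cell and be missed by surface staining. For those, stain fixed, permeabilised cells, or use a receptor-GFP fusion with a coexpressed mCherry reference. If cytometer time is expensive or there is no plate loader, a lytic HiBiT assay gives total receptor on a luminometer, at the cost of retagging and reagent.

If you'd rather avoid any new assay, do the same triage, then blot one dose from 24-well plates lysed directly in sample buffer. That gets each receptor onto one gel.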